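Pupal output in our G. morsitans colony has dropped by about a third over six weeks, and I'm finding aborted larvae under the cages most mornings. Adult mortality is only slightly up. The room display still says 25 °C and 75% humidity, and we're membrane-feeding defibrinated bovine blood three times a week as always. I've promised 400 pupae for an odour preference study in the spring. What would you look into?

I'd suspect the blood first. Abortions with little adult mortality usually mean that females are underfed or getting something mildly toxic, so check what changed six to eight weeks ago.

1. The blood may be poor or contain drug residues. Ask about new batches or donors, and treatment with ivermectin, insecticides or antibiotics, which damage the Wigglesworthia symbionts that females need to reproduce. Check the storage history, culture a sample for bacteria and switch to blood from untreated cattle.

2. The flies may be taking smaller meals. Confirm that the membrane surface is 35 to 37 °C across the tray, and count engorged females after ten minutes. Replace doubtful membranes and add a fourth weekly feed to shorten the weekend gap.

3. The display may be wrong. Put an independent logger among the cages for several days, including a weekend, since hot or dry spells cause abortions. Service the sensor and humidifier if the readings disagree.

4. Traces of chemicals may be getting in. Ask about pest control, paint, new netting, detergents and staff handling treated animals or targets, and replace suspect cages.

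5. The colony may have become older or more crowded. Compare pupae per female by cage age, and restore your usual density and replacement rate.

Check the feeding and place the logger today. Then run suspect and new blood side by side, with three cages of about 30 young mated females each, recording abortions, pupal numbers and weights for four to five weeks. Healthy pupae weigh roughly 30 mg. Improvement on new blood implicates the old supply, while poor results in both suggest the room, the feeding system or lasting symbiont damage.

Your 400 pupae should be achievable, but protect the breeding stock first. Allow about 30 days for pupal development, and offer staggered batches, since 200 healthy females produce roughly 100 pupae a week. Ask another colony, such as the FAO/IAEA laboratory at Seibersdorf, about backup now, because permits take time.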